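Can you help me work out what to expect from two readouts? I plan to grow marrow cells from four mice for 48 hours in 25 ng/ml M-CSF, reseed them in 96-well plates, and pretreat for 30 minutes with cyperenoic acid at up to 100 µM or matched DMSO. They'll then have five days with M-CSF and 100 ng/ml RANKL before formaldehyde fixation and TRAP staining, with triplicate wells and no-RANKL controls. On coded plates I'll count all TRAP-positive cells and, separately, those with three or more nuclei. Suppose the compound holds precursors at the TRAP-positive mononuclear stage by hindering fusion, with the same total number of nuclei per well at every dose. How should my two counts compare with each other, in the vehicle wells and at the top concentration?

RANKL-treated precursors become TRAP-positive while still mononuclear and then fuse. Your total count includes cells at both stages, while the count of cells with three or more nuclei is a subset of it. Fusion conserves nuclei but reduces cell number, since ten precursors can become one osteoclast.

In vehicle wells, multinucleated cells should therefore form a substantial subset, with the total exceeding them by the remaining mononuclear and binuclear cells. At the top concentration, the multinucleated count should fall sharply, while the total TRAP-positive count should rise above vehicle because the unfused precursors are each counted separately.

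For illustration, take 1,000 nuclei in TRAP-positive cells. A vehicle well might contain 80 osteoclasts with ten nuclei each and 200 mononuclear cells, giving counts of 280 total and 80 multinucleated. A treated well might contain ten osteoclasts with four nuclei each and 960 mononuclear cells, giving 970 and 10. The no-RANKL wells should have few TRAP-positive cells and essentially no osteoclasts.

At 100 µM it is natural to wonder whether killing could explain the lost osteoclasts. That would deplete nuclei and tend to lower both counts, whereas you have specified equal nuclei at every dose, so it does not explain this outcome.

Expect the gap between your two counts to widen with dose, with the multinucleated fraction approaching zero if fusion is strongly blocked.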